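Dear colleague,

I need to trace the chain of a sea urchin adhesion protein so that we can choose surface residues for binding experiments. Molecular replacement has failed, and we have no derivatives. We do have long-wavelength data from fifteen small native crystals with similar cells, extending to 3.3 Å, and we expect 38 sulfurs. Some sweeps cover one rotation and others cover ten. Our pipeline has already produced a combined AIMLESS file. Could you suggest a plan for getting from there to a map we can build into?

Your map depends on finding the sulfurs, and finding them may depend on how that file was made. The Bijvoet differences are roughly a hundredth of the amplitudes. A conventional merge can leave errors just as large while looking excellent otherwise, so I would begin one stage earlier.

First, and above all, put the fifteen unmerged data sets on a common indexing and combine them with phenix.scale_and_merge, preserving separate Friedel mates. Its local scaling and anomalous weighting can recover signal that the pipeline obscured. Set minimum_datafile_fraction near 0.05, making sure it lies below your smallest observation count divided by your largest. At 0.30, you would lose the single rotations.

Second, resist pruning. An anomalous correlation at or just under zero is ordinary for one crystal. Use BLEND only to define cell clusters, as its own merging relies on AIMLESS. Merge those clusters in Phenix and assess them against the whole collection with phenix.anomalous_signal and SHELXC. Remove crystals only for true non-isomorphism or a clear improvement.

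Third, decide whether you need beam time. Hope for a half-set anomalous correlation of about 0.6 or higher overall, with d″/σ of roughly 1.3 or more around 3.4 Å. Plan on a few hundred observations per Friedel mate and overall I/σ well beyond 100. A correlation near 0.3 or d″/σ near 1.1 would send me back for long, gentle exposures of good crystals. These figures are thinly supported, and crystal quality may matter as much as multiplicity, so keep comparing alternative merges.

Fourth, prepare the Phenix intensities in SHELXC and search with up to 10,000 SHELXD trials. Start at the resolution where d″/σ declines to 1.3–1.4, even if that is close to 3.3 Å. Promising trials will stand apart in both CCall and CCweak.

Finally, confirm the sites by density modification in both hands. Begin tracing once one hand gives connected, protein-like density, using the sulfur positions to anchor your sequence.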